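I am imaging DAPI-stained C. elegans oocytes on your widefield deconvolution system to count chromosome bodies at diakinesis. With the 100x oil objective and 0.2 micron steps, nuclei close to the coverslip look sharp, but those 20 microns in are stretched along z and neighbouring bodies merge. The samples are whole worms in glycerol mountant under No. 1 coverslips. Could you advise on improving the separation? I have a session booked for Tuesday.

What you describe is most likely spherical aberration, caused by focusing an oil objective into glycerol, which has a lower refractive index. It worsens with depth, and No. 1 coverslips can add to it. Your 0.2 micron steps are fine.

The biggest improvement will come from bringing the oocytes closer to the glass. Before Tuesday, I would dissect gonads from young adults, fix them and mount them under No. 1.5 coverslips (0.17 mm), ideally attached to the coverslip itself. If you need whole worms, use minimal mountant and choose animals with the gonad arm facing the objective.

A mountant closer to oil also helps. ProLong Glass reaches about 1.52, but needs two to three days to cure. For your existing slides, try higher-index immersion oils, working up from about 1.518 to 1.530, and choose the one giving the most symmetrical blur above and below a chromosome at your working depth. Enter the correct mountant index and depth for deconvolution if the software allows.

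Count by stepping through the stack, since projections merge overlapping bodies, and use the two oocytes nearest the spermatheca. Bring a wild-type slide, which should show six bodies, and allow 20 minutes for testing oils. If deep nuclei still merge, the next option is a glycerol or silicone objective with a correction collar, ideally on a confocal.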